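"The drug is useless," you might say, when bacteria survive antibiotics inside a catheter piece under a mouse's skin. But split the tube before implanting it, and the same drug can work. Intact tubes become plugged with tissue, which probably keeps the drug out.

Or take proteins clumped on beads for mass spectrometry. A cool overnight enzyme digest reveals fewer of them than a brief hot protocol, possibly because some stay buried. In both cases, a sheltered target seems to escape treatment.

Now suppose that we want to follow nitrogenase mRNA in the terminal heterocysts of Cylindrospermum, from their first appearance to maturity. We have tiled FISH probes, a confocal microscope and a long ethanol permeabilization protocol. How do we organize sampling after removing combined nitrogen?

Again we are applying something from outside to an enclosed target, so poor entry will read as a small response. Our drug or enzyme is the probe, and our plug or clump is the heterocyst envelope. We might announce a shutdown that never happened.

We can't split these cells like tubing. But in Anabaena, labeling that holds until about 20 hours and disappears at 24 returns by 48, probably as the envelope becomes leakier. Suspect a similar gap here, with its own timing. Sample at those times and between them, and keep going after a blank. Check entry with a ribosomal RNA probe. And when late cells light up, don't call them newcomers. Look in brightfield for the thick envelope of a mature heterocyst.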